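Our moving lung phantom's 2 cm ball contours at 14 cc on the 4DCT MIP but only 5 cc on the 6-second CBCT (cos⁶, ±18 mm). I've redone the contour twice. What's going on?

Your contouring is probably fine: at this amplitude, a 6-second CBCT shows little more than the ball parked at exhale. A 4.2 cc ball travelling 36 mm sweeps 15.5 cc, so the MIP is about right.

The causes, likeliest first, are:

1. Six seconds samples only one or two breaths, so inhale appears in few projections and dissolves into streaks. The loss is abrupt: with cos⁶, a 2 cm ball keeps its envelope up to about ±10 mm but collapses to near its static volume by ±15 mm, though the threshold may differ with target size and scanner. Use a scan of about 60 seconds.
2. The CBCT is time-weighted. With cos⁶, the ball spends about half its time within 4 mm of exhale, leaving a faint inhale tail that a MIP shows at full brightness. Try a narrow window just above lung background.
3. The platform may have moved less during the CBCT. Check for 36 mm of travel with a ruler, and reload the waveform if needed.

To separate these, run three fast scans at different starting phases and one slow scan, then compare superior-inferior profiles with the 4DCT average. The full envelope is 56 mm long. A tail that returns on the slow scan indicates undersampling. The fast scans may vary if the period exceeds six seconds, but otherwise can agree closely and all be wrong.

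Expect the slow scan to contour close to the MIP, using about −600 HU and removing artefacts by hand. If it still falls short, use 4D-CBCT or static scans at both extremes. Avoid centring that 5 cc blob in the ITV, since it would introduce a false shift.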